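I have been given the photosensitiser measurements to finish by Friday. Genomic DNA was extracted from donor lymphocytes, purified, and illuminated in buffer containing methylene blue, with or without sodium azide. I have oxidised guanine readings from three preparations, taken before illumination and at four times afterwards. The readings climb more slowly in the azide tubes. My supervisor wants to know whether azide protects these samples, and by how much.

Could the additive be doing harm of its own? With intact lymphocytes I would need to find out, since carboxy-PTIO, a good protector of plasmid, can push their comet damage to around 60% unaided. Findings differ between cells and assays, so anyone treating cells should check unexposed ones with scavenger alone.

Here, though, extraction came before treatment. Azide never met a living cell, so that concern does not apply. I will compare the tubes as usual, reporting protection of isolated DNA as 1 − (rise with azide)/(rise without azide) at each time.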